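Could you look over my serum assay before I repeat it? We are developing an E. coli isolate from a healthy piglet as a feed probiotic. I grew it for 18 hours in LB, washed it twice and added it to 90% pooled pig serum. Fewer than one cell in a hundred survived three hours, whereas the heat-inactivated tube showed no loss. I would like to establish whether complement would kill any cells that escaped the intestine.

Serum survival depends on how the bacteria were grown beforehand, and a strain killed after LB can multiply after minimal medium. For your repeat, split a washed starter between LB and M9 containing 0.4% glucose. Harvest at matched growth phase and test both in your two sera, with no recovery in broth. Let the larger CFU(3 h)/CFU(0) in normal serum decide your verdict. Minimal medium appears to mimic gut-grown cells better, but that rests on sparse mouse evidence. If possible, also assay uncultured fecal bacteria from animals carrying only your isolate.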